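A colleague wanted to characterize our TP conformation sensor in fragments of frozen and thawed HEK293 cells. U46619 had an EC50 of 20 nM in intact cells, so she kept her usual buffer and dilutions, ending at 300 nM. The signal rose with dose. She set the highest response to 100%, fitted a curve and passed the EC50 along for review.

Prostanoid receptors often bind ligands more weakly once the cell is disrupted, and neither matching buffers nor using an unamplified sensor prevents this. She should have planned for an EC50 10 to 30 times higher, around 200 to 600 nM. Her “100%” could be just a third of the true maximum, making the fitted EC50 too low.

She should repeat with eight half-log concentrations from 6 nM to 20 µM, if soluble, and normalize only after seeing saturation. Because laboratories report mixed results, she should verify the loss against intact cells measured that day.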